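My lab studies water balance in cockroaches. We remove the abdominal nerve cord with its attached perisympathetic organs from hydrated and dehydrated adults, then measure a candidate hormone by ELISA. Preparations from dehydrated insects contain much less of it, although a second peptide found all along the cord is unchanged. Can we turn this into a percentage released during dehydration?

You first need to know where the candidate is stored. Perisympathetic organs are tiny swellings on fine nerves. If they hold most of it and detach more often from dehydrated preparations, 1 − (dehydrated / hydrated) will mistake breakage for release. A peptide spread along the cord would stay steady regardless. For ecdysis-triggering hormone in crab pericardial organs, this kind of loss can resemble about 95% depletion, but you must determine its size in your insects.

Double-label whole mounts, and trust the reference only if it shares the candidate's location. Above all, inspect each preparation for the hormone-rich structures before extraction, discard incomplete ones on anatomy alone, and report discards by treatment. Trim those structures from some hydrated preparations to see whether that alone recreates the difference.

Next, compare intact preparations, stain others for emptied terminals, and look for a hemolymph rise whose signal co-elutes with synthetic peptide on HPLC. If the original cords cannot be verified, give their recovered amounts, name tissue loss as a possible explanation, and omit the percentage.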